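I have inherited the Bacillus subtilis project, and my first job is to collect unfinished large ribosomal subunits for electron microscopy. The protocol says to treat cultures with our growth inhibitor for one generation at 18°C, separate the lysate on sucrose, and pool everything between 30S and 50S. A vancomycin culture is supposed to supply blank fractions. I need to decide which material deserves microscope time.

Can I trust that blank? In cold E. coli, a generation in vancomycin can leave a particle around 40S, perhaps from lysis. The evidence is thin and may not transfer to Bacillus, so I will inspect that gradient and follow turbidity.

Pooling by position could also fill my grids with damaged ribosomes. I will first add labeled uridine with the inhibitor and look for particles within minutes. Then I will check for assembly factors by mass spectrometry, wash out the drug and chase with unlabeled uridine. Material that forms early, carries those factors and matures is worth imaging.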